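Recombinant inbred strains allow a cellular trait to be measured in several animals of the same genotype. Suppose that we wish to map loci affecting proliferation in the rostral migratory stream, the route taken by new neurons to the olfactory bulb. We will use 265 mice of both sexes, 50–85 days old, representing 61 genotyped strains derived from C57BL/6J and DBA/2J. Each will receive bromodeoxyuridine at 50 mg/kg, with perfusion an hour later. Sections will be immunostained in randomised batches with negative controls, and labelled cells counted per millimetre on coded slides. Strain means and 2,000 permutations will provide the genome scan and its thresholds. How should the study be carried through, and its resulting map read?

Bromodeoxyuridine marks cells in S phase, and an hour allows little migration, so counts reflect local proliferation. Each strain is a fixed mosaic of the parental genomes, and averaging its roughly four mice reduces individual noise. Neurogenesis declines with age, but this young adult range is unlikely to create a locus unless age tracks genotype.

Count matched anatomical levels, adjust for age and sex, estimate heritability and scan the strain means. Permute those means to set the 5% genome-wide threshold. Read a peak above it as a region affecting the density of dividing cells, reporting its support interval and allele effect. Expect intervals containing many genes, with small-effect loci going undetected.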